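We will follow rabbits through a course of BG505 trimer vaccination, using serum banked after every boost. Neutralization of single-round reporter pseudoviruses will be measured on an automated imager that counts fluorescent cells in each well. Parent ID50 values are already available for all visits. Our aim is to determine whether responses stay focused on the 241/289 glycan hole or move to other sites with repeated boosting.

**Measurements.** P291S escape will not define a hole response, because this 289 knock-in also blocks C3/V4 antibodies and could conceal a shift between the sites. Every bleed will be tested against parent, S241N, P291S, T465N, single deletions of glycans 339, 363 and 392, and variants at 357–360 and 396. Hole-specific and broadly neutralizing antibodies will serve as controls. Loss will mean an ID50 under half that visit's parent value.

**Classification.** We will assign each bleed from its complete profile.

- S241N loss with C3/V4 variants largely spared will count as probable hole activity, pending footprints that exclude fusion-peptide antibodies.
- Loss at 357–360 or 396 will count as C3-region.
- That label will narrow to C3/V4 given glycan 339/392 dependence and preserved S241N activity.
- It will narrow to C3/465 given T465N loss and largely preserved S241N and P291S activity.
- Losses on both S241N and C3/V4 variants will be scored separately as a possible mixture.
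- Isolated P291S loss will remain unresolved.

**Limitations.** Evidence for the P291S overlap is thin, and T465N's ability to distinguish the C3 sites is unestablished. We will check representative assignments by imaging Fab–trimer complexes.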